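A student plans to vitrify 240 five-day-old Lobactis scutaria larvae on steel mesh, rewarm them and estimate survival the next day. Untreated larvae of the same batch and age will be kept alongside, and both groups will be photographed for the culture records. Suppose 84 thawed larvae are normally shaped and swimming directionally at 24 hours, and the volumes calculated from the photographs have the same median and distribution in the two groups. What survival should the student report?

**1. When can a swimmer count misrepresent survival?**

It can mislead when the swimmers are undersized. Lobactis scutaria larvae vitrified on steel mesh typically return with only a third to a half of their usual volume, despite looking and swimming normally. The likely explanation is that they crack into pieces that go on swimming, which would let one larva enter the tally several times.

**2. Which observation settles how to treat this batch?**

The volumes settle it. Breaking apart would leave smaller bodies, and so would shrinking or shedding tissue. Either would move the thawed distribution below that of the untreated larvae. Here the distributions match, and the controls share the batch and age of the thawed group, so there is no sign of either process. Normal shape and movement alone could not have given that assurance.

**3. What is the result?**

Ordinary counting is reasonable, so divide swimmers by larvae loaded: 84/240 = 0.35. The student should report 35% survival at 24 hours and mention that the swimmers matched the controls in volume.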